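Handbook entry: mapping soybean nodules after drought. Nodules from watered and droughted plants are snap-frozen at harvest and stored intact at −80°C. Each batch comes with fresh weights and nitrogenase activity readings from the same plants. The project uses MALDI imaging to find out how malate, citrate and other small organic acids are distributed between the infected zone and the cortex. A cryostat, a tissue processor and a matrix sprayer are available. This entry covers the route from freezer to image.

Cut fresh-frozen cryosections and image them without fixing or washing.

Nodules call for formalin fixation and paraffin embedding when N-glycans are to be released on the slide by an enzyme. Frozen sections can yield nothing in that work, possibly because unfixed glycoproteins wash away or their glycans stay inaccessible. The targets here are free organic acids, which need neither washes nor enzymatic release. Fixative and processing solvents would extract them.

1. Move the nodules to the cryostat on dry ice, because thawing restarts metabolism.
2. Mount them with a little ice or carboxymethylcellulose. Avoid OCT compound, whose polymers suppress ionization.
3. Cut sections about 15 µm thick near −20°C, keeping the thickness constant so that signals are comparable.
4. Thaw-mount watered and droughted sections on the same indium tin oxide slide, so that both receive identical handling. Include several plants per treatment.
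5. Dry the slide promptly under vacuum, since these acids diffuse in moisture.
6. Photograph the sections so that ion images can be aligned with the anatomy.
7. Spray a negative-mode matrix, such as 9-aminoacridine, in light passes to limit spreading.
8. Calibrate the low mass range and image in negative mode with 50 µm pixels, which are small enough to separate tissue zones.
9. Check assignments against standards, remembering that mass alone cannot distinguish citrate from isocitrate.

Experience with nodule preparations is mixed between laboratories, and the evidence for the glycan problem is itself thin. Check your own preparation on one pilot section. If the expected acids appear within the tissue and stay out of cracks and the surrounding glass, run the batch as usual.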